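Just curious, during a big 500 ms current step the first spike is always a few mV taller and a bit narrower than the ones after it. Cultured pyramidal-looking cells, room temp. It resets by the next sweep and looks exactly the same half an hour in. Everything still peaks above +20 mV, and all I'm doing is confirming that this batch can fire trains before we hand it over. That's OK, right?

Yes, that's completely normal. The first spike starts from rest with the most sodium channels available. Later ones arrive before those channels have fully recovered from inactivation, so they're a little shorter, and some potassium channels inactivate too, which slows repolarization and broadens them. A big step at room temperature makes this easy to see.

Full recovery between sweeps, peaks above +20 mV and no change over half an hour all point to healthy cells and a stable recording. They can fire trains, so save a representative trace with the step size and temperature noted, and hand the batch over.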